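Dear student,

A measurement fed by several sources exaggerates whichever one we name it after. Anatomists score the alignment of brain sections to an atlas by the distance between an expert's landmarks. That distance includes the expert's own mistakes, so good software can look poor. Marking everything again won't expose a consistent mistake, because repetition never separates the contributors to a total.

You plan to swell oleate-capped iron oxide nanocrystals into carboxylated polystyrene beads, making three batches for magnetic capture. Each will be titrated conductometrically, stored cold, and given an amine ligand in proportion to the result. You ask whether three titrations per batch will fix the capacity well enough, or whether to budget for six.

Titration pools contributors too. Usable carboxyls correspond to the software's error, and any acid that your ligand cannot reach corresponds to the expert's. Six runs might give you a more precise overestimate.

Oleate-capped quantum dots bring a further problem that the analogy wouldn't predict. They lodge at the bead surface, probably blocking carboxyls, and couplable sites can fall to a third while titration rises. For iron oxide this is only a suspicion, but spend your replicates on settling it.

Take triplicate 5 mg samples of loaded and unloaded beads. Activate with EDC/sulfo-NHS, couple the cleavable reporter N-APPA overnight, wash, and release with 4 mM TCEP for 45 minutes. Remove the beads and read the supernatant at 343 nm against a no-EDC control. Then set each batch's ligand dose from its loaded value.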